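Read a fly chromatin map hastily, and you will mark every peak of the histone H3.3 as a site of rapid replacement. At some boundaries bound by the insulator protein dCTCF, you will have it backwards. Replacement is slower there, and the peak possibly forms because those histones stay put.

You could make a similar mistake in mouse cortex. Sister astrocytes lying side by side look freshly divided, yet such pairs remain common when division has almost ended. They separate more slowly with age, and some probably never part. In both cases, we credit to arrival something that may belong to departure.

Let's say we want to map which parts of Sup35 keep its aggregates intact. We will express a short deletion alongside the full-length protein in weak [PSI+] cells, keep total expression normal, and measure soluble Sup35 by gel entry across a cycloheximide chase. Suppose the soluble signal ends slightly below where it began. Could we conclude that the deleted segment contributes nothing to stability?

Notice that we would be reading production from occupancy. When the way out is slow, occupancy flatters production, and when it is fast, production gets hidden. Our histones and cell pairs may illustrate the first half. Soluble Sup35 illustrates the second, because aggregate ends keep pulling it out of solution. A slight fall could conceal substantial release, and we would wrongly cross that segment off our map.

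So ask how far the signal would have fallen anyway. In weak [PSI+], capture outpaces release once translation is blocked, and enhanced disassembly may just make the decline shallower. Chase the deletion strain and wild type together for about 100 minutes, with five or more cultures each, and test their after/before ratios against each other, not against 1. Give half of each culture 3 mM guanidine hydrochloride as well, to inhibit Hsp104. Infer enhanced disassembly if the deletion strain declines less than wild type and guanidine deepens its decline again.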